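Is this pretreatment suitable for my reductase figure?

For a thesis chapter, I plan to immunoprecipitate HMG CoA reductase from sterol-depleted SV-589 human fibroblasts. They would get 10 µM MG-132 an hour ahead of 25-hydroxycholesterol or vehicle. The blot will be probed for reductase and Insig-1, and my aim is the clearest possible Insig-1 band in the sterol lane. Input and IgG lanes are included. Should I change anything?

In sterol-treated SV-589 cells, what MG-132 does to a reductase pull-down depends on the partner. This proteasome inhibitor reduces recovery of the protein UBIAD1, so people seeking that partner should leave it out.

You are after Insig-1, whose recovery it increases in exactly these cells, at your dose and timing. It also saves the reductase from sterol-triggered degradation. Both effects serve your figure. Keep the 10 µM pretreatment in the vehicle and sterol dishes, and run the experiment as you have written it.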